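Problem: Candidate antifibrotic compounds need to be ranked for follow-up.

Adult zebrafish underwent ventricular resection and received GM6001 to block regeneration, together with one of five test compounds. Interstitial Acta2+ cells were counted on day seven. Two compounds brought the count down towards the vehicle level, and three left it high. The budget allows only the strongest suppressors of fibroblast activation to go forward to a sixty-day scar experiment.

Do not shortlist from these counts. GM6001 adds Acta2+ cells that lack a col1a2 fibroblast reporter, while fibroblasts activate after resection without detectably increasing acta2. You could therefore discard an effective compound.

Rank instead by reductions in fibroblast abundance and in postnb and fn1a/b within col1a2-positive, fli1a-negative cells. For each compound, also calculate the fraction of nonvascular Acta2+ cells carrying the fibroblast label, because overlap under drug combinations is untested. Describe the original result as a change in unidentified Acta2+ cells, without calling them "myofibroblast-like" or predicting less scar.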